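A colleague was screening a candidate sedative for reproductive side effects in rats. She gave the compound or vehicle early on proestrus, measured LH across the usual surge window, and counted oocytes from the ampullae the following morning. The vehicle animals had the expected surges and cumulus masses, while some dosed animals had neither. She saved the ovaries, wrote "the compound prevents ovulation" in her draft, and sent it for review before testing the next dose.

Review: The draft claims more than the dissection can show. A compound given on proestrus might shift ovulation, and rat oocytes, like mouse oocytes, occupy the ampulla only for a while. Release well ahead of schedule could therefore look identical to prevention. The hints of this come from limited work in stressed mice, so whether it happens with this compound must be checked directly.

For now, write that normally timed ovulation was disrupted, with no surge detected in the sampling window and no ampullary oocytes found. Examine the saved ovaries for fresh corpora lutea.

At the next dose, remove both oviducts whole, at an hour when vehicle rats still have ampullary cumulus masses. The essential change is to continue past any empty ampulla, opening every loop down to the uterus with fine needles in buffered saline. Log oocytes by number and site, and mark damaged specimens.

Oocytes beyond the ampulla rule out prevention in that rat and suggest early release, which an earlier collection should confirm. If both complete searches are negative, report no ovulation detected by necropsy, leaving delay open.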